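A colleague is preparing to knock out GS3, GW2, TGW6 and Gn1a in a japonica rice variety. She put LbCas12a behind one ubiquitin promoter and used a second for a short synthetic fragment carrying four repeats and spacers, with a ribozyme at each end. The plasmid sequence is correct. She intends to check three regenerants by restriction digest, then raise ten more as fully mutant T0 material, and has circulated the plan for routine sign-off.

The guide cassette should be rebuilt before transformation. Her design assumes that strong transcription and Cas12a's own processing will saturate the targets. In stable rice transformants, a compact array with ribozymes only at its ends may make just a minority of lines biallelic at every gene. Near-complete editing comes from pairing a dedicated Pol II cassette, which she already has, with ribozymes around each crRNA, which she lacks. Why both matter has not been established.

The revised plan is as follows.

1. Keep the two ubiquitin promoters. Moving the whole array to one U6 promoter is no remedy, and merging it with the nuclease transcript sacrifices efficiency even with individual ribozymes.
2. Give each crRNA an upstream hammerhead and a downstream HDV ribozyme, then link the four units by Golden Gate cloning. This is the essential change.
3. If the vector cannot carry that much, use one transcript for the nuclease and an array finishing with an extra direct repeat, and budget for fewer full knockouts.
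4. Replace the three-plant check, which can reveal a dead construct but can easily flatter a mediocre one. Reports from different labs conflict, and this advice derives from a few guide sets in rice cultured at 32 °C. Her existing plasmid makes a useful comparator, so she should run both versions with the same spacers and at least 30 independent lines apiece.
5. Confirm digests by amplicon sequencing, and record each locus as wild type, monoallelic, biallelic or chimeric. Judge the constructs by f, the share of lines biallelic at all four loci.
6. Size further transformations at ln(0.05)/ln(1-f) lines or more, which gives a 95% chance of one fully biallelic plant. If f were 0.2, that would mean 14 lines.

Should one gene lag after the rebuild, she should suspect its spacer before its place in the cassette.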